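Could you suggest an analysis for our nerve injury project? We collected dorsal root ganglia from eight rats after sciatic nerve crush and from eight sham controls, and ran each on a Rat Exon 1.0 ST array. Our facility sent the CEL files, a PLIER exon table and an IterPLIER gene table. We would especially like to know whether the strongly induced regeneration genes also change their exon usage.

Start again from the CEL files. IterPLIER tends to stretch expression changes relative to PLIER, so subtracting those tables would make exons in your regeneration genes look skipped simply because the genes rose. Falling genes would show spurious inclusion.

1. Use `apt-probeset-summarize -a rma` for both levels, giving core probesets to `-s` in one run and core meta-probesets to `-m` in another. Leave the log2 output untransformed.
2. Include `-a dabg` and antigenomic probes in the exon run. Presence requires p < 0.05 in at least four rats of a group.
3. Retain uniquely hybridizing exons present in either group, provided at least half the gene's exons are present in each.
4. Compare exon minus gene signal between injured and sham rats. The mean difference is your splicing index.
5. Verify that this index is nearly uncorrelated with gene log2 fold change. Count skipped and included hits separately for rising and falling genes, and distrust a split near 90:10 that flips between them.

Removing the bias doesn't guarantee any single call, so follow up with RT-PCR.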